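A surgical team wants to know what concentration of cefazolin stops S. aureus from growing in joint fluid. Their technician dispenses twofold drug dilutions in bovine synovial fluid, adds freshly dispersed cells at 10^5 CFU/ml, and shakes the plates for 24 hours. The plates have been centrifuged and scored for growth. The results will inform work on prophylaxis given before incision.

Read the MIC as usual, as the lowest concentration without growth. Aggregate size at dosing follows from drug-free incubation: about 6 hours of shaking gives 5–30 µm aggregates, and about 9 gives visible clumps. Models of established infection must therefore time dosing by size. Here, dispersed cells enter fluid already containing cefazolin, so drug-free incubation is zero. It follows that there are no preformed aggregates to size, which suits prophylaxis. Since aggregation speed varies between laboratories, a Gram stain of the inoculum is a sensible check on dispersal.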